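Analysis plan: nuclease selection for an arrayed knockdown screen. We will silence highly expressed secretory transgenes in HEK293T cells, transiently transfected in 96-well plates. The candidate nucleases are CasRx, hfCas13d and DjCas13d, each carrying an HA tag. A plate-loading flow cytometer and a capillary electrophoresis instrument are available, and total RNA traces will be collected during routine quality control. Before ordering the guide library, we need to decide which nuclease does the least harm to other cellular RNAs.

The primary endpoint will be guide-dependent loss of untargeted mCherry. RNA traces will neither rank nor exclude a candidate. Fragments below 28S may reflect a substrate preference of CasRx and its derivatives, so hfCas13d can produce them while largely sparing mRNA, whereas DjCas13d can disturb hundreds of genes with rRNA intact. Integrity scores and loss of Cas13 protein are also unreliable endpoints.

**Design.** Each nuclease will occupy the same backbone, with mCherry in a separate cassette. Four wells per nuclease will receive a guide against our most abundant target, and four will receive a non-targeting guide. Spacers will match, and each ortholog will use its own direct repeat.

**Measurement.** At 48 hours, we will measure knockdown and record mean mCherry fluorescence in live single cells at fixed detector settings. We will not gate on mCherry, since that would discard cells that had lost it.

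**Decision.** After subtracting untransfected-cell background, we will calculate:

Retention = targeting-guide signal / the same nuclease's non-targeting signal.

Among nucleases with comparable knockdown, we will select the one nearest 1. The enzyme-by-guide interaction in a two-way ANOVA will test the difference against replicate variation.

**Expression check.** We will blot HA in parallel non-targeting wells, because hfCas13d may need about 3.5-fold less plasmid to match DjCas13d protein. If the more damaging nuclease is less abundant, the ranking stands. Otherwise, we will reduce its plasmid, add filler DNA and repeat.

**Confirmation.** Because a whole library depends on this choice, the finalists will undergo triplicate RNA-seq against their own controls. We will count genes changing at least 1.4-fold in either direction at adjusted p below 0.1, recognizing that these include downstream responses.

**Limits.** We expect hfCas13d to lead, possibly with some mCherry loss. Evidence for the reporter is narrow and confined to overexpressed targets. Weak targets may not separate the candidates, and viral delivery would need its own validation.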